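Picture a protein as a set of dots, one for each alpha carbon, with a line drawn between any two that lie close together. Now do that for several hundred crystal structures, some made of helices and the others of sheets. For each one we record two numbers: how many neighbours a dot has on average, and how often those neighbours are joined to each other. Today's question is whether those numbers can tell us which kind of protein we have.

Vary what you mean by "close" before you answer. Scan from 5.0 to 8.5 ångströms, finely below six, keeping chain neighbours linked. At each distance, fit a logistic regression on both numbers. Choose the distance with training proteins, then test on fresh families. Why bother? At the customary seven or eight, both kinds are crowded with triangles and look alike. At five, you have hardly more than a string. Near five and a half, triangles survive mainly in helices, and the very same two numbers sort most of your proteins correctly.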